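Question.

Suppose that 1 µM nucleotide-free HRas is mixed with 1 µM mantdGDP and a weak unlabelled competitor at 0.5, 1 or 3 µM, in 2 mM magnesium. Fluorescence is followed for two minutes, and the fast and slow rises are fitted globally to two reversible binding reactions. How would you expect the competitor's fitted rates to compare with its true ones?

Model answer. The scheme is assumed without testing, and fitted constants absorb whatever a scheme omits. Likewise, ignoring the early burst of pollutant uptake by plastics inflates the fitted rate constant.

Here all delayed binding is attributed to competition. Yet the related KRas can show its own slow phase, probably because some protein must convert from a non-binding state. If HRas does too, the on-rate should be overestimated, and the off-rate underestimated when conversion is slower than replacement.

To find out, record two minutes without competitor and fit one-step binding by numerical integration. If that suffices, keep the scheme. If an extra rise remains, include reversible conversion from a non-binding pool, initially at equilibrium, and fit its size and rates using all traces, including the control.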